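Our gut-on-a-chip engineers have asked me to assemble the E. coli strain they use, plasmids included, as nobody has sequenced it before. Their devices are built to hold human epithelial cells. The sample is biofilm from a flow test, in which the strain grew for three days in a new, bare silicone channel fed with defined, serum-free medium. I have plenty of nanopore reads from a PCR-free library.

Reads come from whatever DNA was harvested, so a channel lined with human cells can yield mostly human reads. Some of their repeats survive host subtraction and turn into spurious plasmids or snarled contigs. For that sample, I would also require Dam 6-methyladenine on each read before assembly. This channel was bare and its medium defined, which leaves no source of mammalian DNA. I can go straight to routine quality filtering, long-read assembly and polishing, then confirm that reads span the join of each circular contig.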